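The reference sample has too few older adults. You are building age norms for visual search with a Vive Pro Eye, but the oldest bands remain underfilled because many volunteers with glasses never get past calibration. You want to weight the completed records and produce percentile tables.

Weighting cannot replace the missing people, so retest them first. Their frames may have pressed the headset's lower rubber flaps across its infrared illuminators without affecting the picture. Prewarm the headset against fog, fold the flaps away from the lenses during fitting, and check that they remain down. Recheck both before accepting any failure. Most wearers should then calibrate, although this rests on informal experience, so track your recoveries. Measure error on known targets before calculating norms, since glasses still worsen accuracy and precision, which could resemble an age effect.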